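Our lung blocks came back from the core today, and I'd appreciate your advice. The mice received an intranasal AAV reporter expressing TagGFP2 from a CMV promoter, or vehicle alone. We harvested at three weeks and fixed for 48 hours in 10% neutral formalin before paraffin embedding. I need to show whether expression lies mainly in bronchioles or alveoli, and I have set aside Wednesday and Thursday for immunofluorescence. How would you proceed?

Look at the TagGFP2 itself on Wednesday morning. When strongly expressed in lung, it can remain visible after this processing, and antibodies may simply give you a brighter version of the same map. Above all, leave out heat retrieval, which could destroy the surviving fluorescence.

Take 5 μm sections from reporter and vehicle mice, with consecutive spares. Lift the slides off a 60°C plate as soon as the wax liquefies. Run five 3-minute baths: xylene, fresh xylene, 95% ethanol, 75% ethanol and distilled water. Mount in Vectashield with DAPI.

Go directly to the widefield microscope, locate bronchioles by their nuclei and switch to FITC. Keep the brightest cells just under saturation and reuse those settings for vehicle lungs. Real signal fills cell profiles and clearly exceeds the equivalent control structures. Anything that also appears red is suspect.

Not every lab gets this to work, even with high expression, so confirm the pattern by staining a spare from a known expressing lung. Weak or empty sections need staining too, since darkness cannot establish a lack of expression.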